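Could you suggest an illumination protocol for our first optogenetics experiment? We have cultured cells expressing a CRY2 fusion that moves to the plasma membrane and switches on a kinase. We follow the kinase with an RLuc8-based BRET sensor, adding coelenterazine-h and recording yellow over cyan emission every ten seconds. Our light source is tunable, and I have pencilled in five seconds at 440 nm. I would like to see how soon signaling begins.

Change the stimulus to one 100 ms pulse at 490 nm, starting near 55 µW/cm², with a band that excludes 440 nm. This is off CRY2's absorption peak, but it still activates signaling and spares your reporter.

Seconds of 440 nm light can dim RLuc8/coelenterazine-h emission for up to two minutes. Cyan drops disproportionately, so the ratio rises just when you expect the kinase to respond.

Confirm membrane recruitment on your microscope. Then give the identical pulse, with substrate present, to sensor cells lacking CRY2. Their ratio should stay flat.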